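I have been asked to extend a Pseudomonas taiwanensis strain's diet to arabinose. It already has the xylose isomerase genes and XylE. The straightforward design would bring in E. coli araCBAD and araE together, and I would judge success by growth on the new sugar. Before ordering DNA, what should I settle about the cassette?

I need to settle whether araE belongs in it. In this background it makes clones start late and at different times on arabinose, even in single copy behind its native promoter. Natively regulated araCBAD alone avoids that wait. Other groups' results vary, so I will check at least two clones with araE and two without, side by side at our usual arabinose concentration, timing the lag separately from growth rate for up to a week. I will order both cassettes and adopt the shorter one unless araE proves useful.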